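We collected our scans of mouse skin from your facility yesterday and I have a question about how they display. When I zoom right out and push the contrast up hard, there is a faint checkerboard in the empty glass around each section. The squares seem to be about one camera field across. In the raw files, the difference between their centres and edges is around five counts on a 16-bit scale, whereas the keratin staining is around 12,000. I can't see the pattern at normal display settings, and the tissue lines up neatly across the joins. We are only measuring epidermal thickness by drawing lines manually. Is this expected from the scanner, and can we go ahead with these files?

Yes, that's expected, and you can go ahead with these files. The scanner builds each image from individual camera fields, and illumination and light collection vary slightly between the centre and edge of each one. Shading correction removes most of this, but a tiny residual grid often shows in empty glass when the contrast is stretched hard.

Five counts against 12,000 is about 0.04% of your signal, far too little to change where you place an epidermal boundary. What matters for thickness is that the tissue lines up across the joins, which you've already confirmed. There's no need to rescan or correct anything.

Before measuring, just check that your software has read the pixel size correctly, particularly if you've exported or converted the files. Use the same zoom and display settings throughout, draw perpendicular to the basement membrane, and decide beforehand whether to include the stratum corneum, which is often left out because it lifts during sectioning. Avoid follicle openings, folds and obliquely cut stretches. Around ten to twenty evenly spaced lines per section, averaged to give one value per mouse, is a reasonable starting point, ideally drawn blind to group.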